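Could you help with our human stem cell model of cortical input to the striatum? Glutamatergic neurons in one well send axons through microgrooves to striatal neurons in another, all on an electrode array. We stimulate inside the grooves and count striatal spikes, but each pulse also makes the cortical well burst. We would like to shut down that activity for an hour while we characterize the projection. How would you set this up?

I would put 50 µM each of CPP and CNQX in the cortical well and raise the striatal fluid about 2 mm above it. You need conducting axons, and these glutamate antagonists preserve them while suppressing cortical reverberation.

Tetrodotoxin, the usual choice, may creep into the grooves against the flow and make a sound projection seem almost disconnected, even with striatal spontaneous firing unchanged.

This advice rests on limited mouse work, so pilot it. Deliver identical pulses before and after treatment, and proceed if cortical bursts cease while striatal responses hold.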